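Can a gentle liquid rearrange a finished specimen? In gene-delivery arrays, vectors are printed as separate islands so that cells on each receive one construct. Rinsing just before or after adding cells can contaminate neighbouring islands, possibly because the moving liquid carries vector or barely attached cells across.

In the embryonic mouse brain, immune cells called macrophages cling to the walls of fluid cavities, with no tissue around them. Preparation and staining displace them, so surface counts read low unless slices are first covered in gel. In both cases, routine handling appears to overcome a slight hold.

Consider a membrane case.

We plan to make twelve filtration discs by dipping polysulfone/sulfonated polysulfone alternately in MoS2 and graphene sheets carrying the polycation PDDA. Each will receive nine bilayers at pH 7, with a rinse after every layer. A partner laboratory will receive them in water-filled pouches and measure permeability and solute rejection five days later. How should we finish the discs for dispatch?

Here too an exposed layer faces prolonged contact with liquid, and the measurement presumes that it has not moved. Weak attachment lets coverage fall unnoticed. The nanosheets stand in for the macrophages, and the pouch water for the staining baths. If patches lift, the partner will find weak rejection despite normal-looking flow, and may condemn a sound formulation.

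Neither earlier remedy transfers, because the discs must meet water and a gel cover would alter filtration. What works is particular to this system. Never-dried MoS2 coatings can peel off this support, whereas briefly dried ones stay visibly intact, plausibly through closer contact.

After the last rinse, hold the discs at 60 °C for 10 minutes, and only then pack them in water. Accept a permeability loss of roughly a fifth, but do not dry them completely, since the support's pores collapse. Ask the partner to inspect each pouch for brown film.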